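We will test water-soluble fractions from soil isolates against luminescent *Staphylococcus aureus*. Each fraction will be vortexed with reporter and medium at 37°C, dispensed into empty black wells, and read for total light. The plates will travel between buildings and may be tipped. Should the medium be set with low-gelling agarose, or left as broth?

Scalding the reporter is the obvious worry with a molten gel, but 37°C is harmless.

A gel can also separate an agent from its target, so that unreached cells seem resistant. When reporter agar is poured over a colony, a glowing rim can hide a producer, probably because hydrophobic antibiotics spread poorly to the wall. That requires the compound to start in one place and travel. Here, vortexing distributes it before anything sets, so cells at the wall start with the same dose as those in the middle. Use the gel, which won't spill.

1. Mix and dispense as drafted, including reporter-only wells and reporter-free blanks.
2. Let the gel set, and incubate humidified at 30°C.
3. Read at 24 hours, and follow up fractions that reduce light to background.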